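Dear student,

A fungal biologist who attaches green fluorescent protein to a transcription factor expects the two to vanish together. Yet the cell can destroy the factor and leave the tougher tag shining, so the images show an abundance that has already gone.

Someone comparing mitochondrial dyes expects a bright cell to mean well-stained mitochondria. Under prolonged light, though, dye drains into the endoplasmic reticulum and fluoresces there, earning a leaky dye a good score. Both people are measuring something that has parted company with what they care about. Keep them in mind as we turn to your project.

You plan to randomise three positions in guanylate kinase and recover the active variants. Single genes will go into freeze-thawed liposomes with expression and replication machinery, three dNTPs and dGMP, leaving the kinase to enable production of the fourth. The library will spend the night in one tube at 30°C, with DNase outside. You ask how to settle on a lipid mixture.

Your evidence of activity passes through a molecule that is independent of the enzyme once made, and such intermediaries can vouch for things that aren't there. Replication is your brightness, nucleotide your dye, and an inactive liposome your endoplasmic reticulum. With the usual DOPC/DOPE/DOPG/cardiolipin membrane, inactive genes multiply among active ones, probably on leaked nucleotide. You could mistake ruinous substitutions for acceptable ones.

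A blot can distinguish free tag from intact protein, but nothing in copied DNA reveals who made its nucleotides. You need to limit sharing beforehand, and charge won't guarantee that. Use those four lipids at 35, 25.2, 8.4 and 1.4 mol%, plus 30 mol% cholesterol. Encapsulate active and inactive controls separately, then incubate them alone and mixed equally after their last thaw. Any extra inactive DNA in the mixture, measured by specific qPCR, indicates the remaining cross-feeding. Replicate this with and without cholesterol, and choose the best enrichment that leaves you enough active DNA.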